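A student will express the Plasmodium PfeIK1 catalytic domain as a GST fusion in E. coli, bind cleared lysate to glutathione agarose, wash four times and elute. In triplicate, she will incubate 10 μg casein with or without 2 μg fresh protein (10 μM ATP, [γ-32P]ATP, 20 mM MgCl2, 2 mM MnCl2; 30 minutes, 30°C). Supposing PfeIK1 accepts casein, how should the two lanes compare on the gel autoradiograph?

The lane containing GST-PfeIK1 should show a clear radioactive band, or a close cluster of bands, at the position of casein, roughly 25–35 kDa. The casein-only lane should be essentially blank. The enzyme lane may also show a higher band from autophosphorylation of the fusion protein.

The kinase transfers the labelled γ-phosphate of ATP to serine or threonine residues in casein, and this covalent label stays with the protein during electrophoresis. Casein cannot label itself, and its existing phosphates are not radioactive. Coomassie staining should show equal casein in both lanes.

A single affinity step does leave some E. coli protein behind, so a bacterial kinase could in principle contribute. However, E. coli has little casein-phosphorylating activity to begin with, and four washes should leave only traces beside micrograms of recombinant enzyme. Any contribution should be faint at most and would not change the comparison. With 10 μg of substrate, suitable metal ions and 30 minutes at 30°C, all three replicates should show labelled casein only when the enzyme is added.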